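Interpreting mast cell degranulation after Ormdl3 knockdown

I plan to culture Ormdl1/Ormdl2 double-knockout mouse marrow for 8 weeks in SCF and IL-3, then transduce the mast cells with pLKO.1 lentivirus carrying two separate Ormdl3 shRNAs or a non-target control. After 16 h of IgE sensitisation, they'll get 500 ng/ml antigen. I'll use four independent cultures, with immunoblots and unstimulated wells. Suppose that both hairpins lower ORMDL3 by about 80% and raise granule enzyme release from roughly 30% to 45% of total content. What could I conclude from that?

If this result proved misleading despite clean controls, I would look first at transduction, because every arm goes through it. Virus exposure and any selection could leave all the cells poorly granulated, and the non-target comparison would hide that. The change would have to be severe enough that they no longer behaved as mast cells. Eight weeks in SCF and IL-3 normally gives a stable, granulated population, and 30% antigen-triggered release in your controls shows working IgE receptors, granules and secretion. That makes this explanation unlikely, and a shared disturbance would not itself create the difference between hairpins and control.

The other blind spot is the denominator. If knockdown reduced stored enzyme, the percentage could rise without more being secreted. Total content per cell would have to drop by a third with both hairpins while absolute release stayed constant. Nothing here suggests that, and your existing lysate readings will show it if you plate equal cell numbers. Your unstimulated wells already cover leakage, and two agreeing hairpins make an off-target effect unlikely.

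You could conclude that ORMDL3 restrains IgE-dependent degranulation in mast cells lacking ORMDL1 and ORMDL2, with an 80% reduction raising release by about 15 percentage points, or 1.5-fold, at this antigen dose. The result would not establish the same effect size in wild-type cells, where the other two proteins may compensate, or show that altered sphingolipid synthesis is the mechanism.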